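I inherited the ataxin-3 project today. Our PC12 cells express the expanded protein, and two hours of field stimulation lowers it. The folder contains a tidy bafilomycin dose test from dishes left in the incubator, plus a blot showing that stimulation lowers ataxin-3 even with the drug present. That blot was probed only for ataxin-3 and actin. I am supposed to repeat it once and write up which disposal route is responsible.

Writing "autophagy-independent" now would assume a block that nobody has checked during stimulation. Current can pull LC3-II in bafilomycin-treated cells most of the way back to baseline, and the incubator dishes could never have shown that.

So my repeat needs sham and stimulated dishes, each with and without drug, all expressing ataxin-3. I'll dose for six hours and pulse through the last two without changing the medium. Lysis buffer must be ready at switch-off, because a recovery period might rebuild LC3-II and hide a lapse.

After correcting LC3-II for actin, I'll make sure the drug raises it in shams. Then I'll divide the drug-minus-vehicle gap in stimulated dishes by the sham gap. I need independent repeats to judge the scatter.

A value near one would let continued ataxin-3 loss count against autophagy. A much lower value leaves the route unresolved. It wouldn't prove that degradation resumed, since reduced autophagosome formation, inactive drug or injured cells could look similar. This interference is only lightly documented, so our PC12 cells may escape it.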